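A shared setting flatters whichever candidate happens to work best near it. I met this twice in today's reading. Fibroblasts sustain primary lung alveolar cells in culture but erode the identity of those made from stem cells, so adding them to both exaggerates the difference.

The other case concerned a torus-shaped pattern in the firing of navigation neurons. Selecting high-activity moments makes recordings beat non-oscillating simulations, while random selection reverses the outcome, probably because high activity means something different in each.

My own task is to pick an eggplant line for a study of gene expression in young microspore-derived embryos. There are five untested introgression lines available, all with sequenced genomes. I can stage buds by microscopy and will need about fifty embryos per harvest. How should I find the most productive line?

My lines stand where the cell types and datasets stood, with the induction medium as the shared setting. Using just one could make me discard my best embryo source. The resemblance is only logical, and says nothing about which recipe to use.

For that I rely on a limited, unexplained finding: eggplant genotypes giving only callus on standard 2,4-D and kinetin medium can give direct embryos within a month on half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside. I will try every line on both, in three replicates of 15 anthers, count embryos apart from callus, and pick the best pairing of line and medium.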